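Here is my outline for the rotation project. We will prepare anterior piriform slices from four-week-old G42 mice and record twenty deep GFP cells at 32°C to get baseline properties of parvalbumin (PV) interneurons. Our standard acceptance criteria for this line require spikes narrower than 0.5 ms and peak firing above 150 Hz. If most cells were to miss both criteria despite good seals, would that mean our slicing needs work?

No, healthy cells would be expected to fail here. Your criteria describe neocortical G42 cells. In juvenile anterior piriform cortex, the line labels strongly adapting, high-resistance cells with spikes around a millisecond wide and peak rates around 70 Hz. Your filter would discard the typical ones.

To separate slice quality from regional physiology, record about five green neocortical cells and five piriform cells in the same slices. Compare their input resistance, width and peak rate with published values. Trouble in both places points toward technique, age or the line, while agreement in both lets you keep your criteria. If piriform alone differs, derive the criteria from your own recordings and immunostain for PV. Positive cells suggest a local PV variant. Negative cells beside positive neighbors may be immature, another type or below detection.

Even fast-spiking reporter cells would need their density and firing compared with local PV-Cre cells to serve as a class baseline. Remove the two cutoffs for the pilot, and use stain-confirmed PV-Cre labeling for the general PV dataset.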